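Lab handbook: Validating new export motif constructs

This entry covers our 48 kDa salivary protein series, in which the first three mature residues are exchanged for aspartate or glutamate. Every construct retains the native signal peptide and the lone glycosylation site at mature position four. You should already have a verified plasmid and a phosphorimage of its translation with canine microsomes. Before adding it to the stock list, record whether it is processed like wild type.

The new acidic residues sit directly between the cleavage site and the sequon. There they can suppress glycosylation without disturbing cleavage, which sequencing cannot reveal. Wild type can carry the glycan despite co-translational receptor binding alongside it.

1. Build three standards with glutamine at position four: otherwise wild type, acidic, and noncleavable. These separate the effects of sugar, charge and signal peptide.

2. Translate all five constructs and treat half of each reaction with proteinase K. Score protected bands, because leftover precursor can imitate the glycosylated form.

3. Run the gel until the 26 kDa marker exits, because the expected gap is only 2–3 kDa.

4. Record "cleaved, unglycosylated" if the mutant aligns with both cleavable standards below wild type. Record "glycosylated" if it runs above its acidic standard, since their charges match.

5. Check each call with Endo H, which lowers only glycan-bearing bands. Other labs have mixed results, and some acidic mutants stay glycosylated.

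6. Flag any glycan loss, because later binding comparisons will need a shared glycan-free background.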